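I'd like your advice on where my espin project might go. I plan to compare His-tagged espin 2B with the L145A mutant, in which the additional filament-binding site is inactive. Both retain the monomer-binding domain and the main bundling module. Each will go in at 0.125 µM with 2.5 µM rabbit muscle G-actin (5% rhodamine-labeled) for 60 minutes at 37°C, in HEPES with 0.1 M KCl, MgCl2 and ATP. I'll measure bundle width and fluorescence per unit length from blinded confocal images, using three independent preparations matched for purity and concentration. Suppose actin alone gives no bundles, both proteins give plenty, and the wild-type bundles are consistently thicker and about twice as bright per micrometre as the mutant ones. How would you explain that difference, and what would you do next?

An additional filament-binding site could let each espin make more contacts and recruit more filaments into a bundle, but the other ingredients deserve a check. The His tag can add electrostatic attraction to actin, and rhodamine can alter polymerisation or quench when crowded. Both are shared between samples, however, and 5% labelling is unlikely to create a twofold brightness difference along with greater width. Salt, magnesium and ATP support assembly without bundling actin alone, while glass and pipetting act on both samples alike.

Starting from G-actin also lets the monomer-binding domain influence assembly. Both proteins retain it, and at one espin per twenty actins it could sequester only about 5% of the pool. Effects on nucleation should likewise be largely shared.

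Finally, the mutant could lose active protein through misfolding or adsorption at 37°C. A substantial loss would be needed, and a single substitution outside the bundling module, with plentiful bundles across matched preparations, gives little reason to suspect one.

The likeliest explanation is that the additional site helps espin 2B build thicker bundles, containing roughly twice as many filaments per cross-section. At similar packing, that implies about 1.4 times the diameter, although confocal blur makes brightness the better measure. The next step is to titrate both proteins in high- and low-speed cosedimentation with preformed filaments, distinguishing greater espin binding from more effective cross-linking. Electron microscopy would then give filament number and spacing, and expressing both proteins at matched levels in epithelial cells would test whether the site thickens microvillar bundles.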